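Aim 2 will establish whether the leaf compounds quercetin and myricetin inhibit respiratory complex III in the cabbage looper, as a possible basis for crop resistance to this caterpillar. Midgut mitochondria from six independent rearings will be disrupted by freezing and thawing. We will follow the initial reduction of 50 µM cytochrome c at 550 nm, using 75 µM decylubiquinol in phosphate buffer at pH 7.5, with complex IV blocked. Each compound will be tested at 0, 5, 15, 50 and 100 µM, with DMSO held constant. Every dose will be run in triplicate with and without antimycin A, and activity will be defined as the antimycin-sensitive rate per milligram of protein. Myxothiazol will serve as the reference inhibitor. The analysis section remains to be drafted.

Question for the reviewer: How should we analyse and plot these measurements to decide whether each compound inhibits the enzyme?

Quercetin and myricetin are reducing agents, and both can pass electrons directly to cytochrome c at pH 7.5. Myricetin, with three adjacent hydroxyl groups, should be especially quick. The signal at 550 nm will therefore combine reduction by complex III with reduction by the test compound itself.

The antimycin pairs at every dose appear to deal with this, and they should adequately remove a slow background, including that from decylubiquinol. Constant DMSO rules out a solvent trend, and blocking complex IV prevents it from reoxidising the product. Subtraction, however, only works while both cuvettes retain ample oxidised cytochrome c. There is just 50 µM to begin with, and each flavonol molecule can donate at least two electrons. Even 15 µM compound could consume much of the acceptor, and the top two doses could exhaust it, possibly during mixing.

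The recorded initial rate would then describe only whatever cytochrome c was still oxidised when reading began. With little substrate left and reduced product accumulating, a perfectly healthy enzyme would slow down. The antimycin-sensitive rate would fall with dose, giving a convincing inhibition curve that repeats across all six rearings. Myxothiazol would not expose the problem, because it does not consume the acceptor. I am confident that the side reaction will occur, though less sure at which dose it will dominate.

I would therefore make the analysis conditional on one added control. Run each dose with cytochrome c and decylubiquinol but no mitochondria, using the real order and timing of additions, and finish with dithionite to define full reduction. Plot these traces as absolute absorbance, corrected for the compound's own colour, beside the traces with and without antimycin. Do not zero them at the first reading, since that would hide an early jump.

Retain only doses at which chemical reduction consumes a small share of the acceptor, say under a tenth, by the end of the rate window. Even at those doses, I need to know where any loss of activity comes from. A small amount of acceptor consumed does not mean a small background rate, and the side reaction may run faster in the blocked cuvette, where the enzyme no longer competes for substrates. Subtracting it would then manufacture a decline, and a plot of percentage activity would hide how that happened.

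For each rearing, average the triplicates and plot the total and antimycin-insensitive rates beside their difference, all per milligram of protein. The change in the difference equals the change in the total minus the change in the background, so report both parts with confidence intervals from the six rearings. I would accept a lower total with an unchanged background as support for inhibition. An unchanged total with a higher background should be read as probable redox interference, provided the interval for the total is narrow. If the total falls while the background rises, both may contribute, and the claim should wait for an independent assay such as oxygen consumption.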